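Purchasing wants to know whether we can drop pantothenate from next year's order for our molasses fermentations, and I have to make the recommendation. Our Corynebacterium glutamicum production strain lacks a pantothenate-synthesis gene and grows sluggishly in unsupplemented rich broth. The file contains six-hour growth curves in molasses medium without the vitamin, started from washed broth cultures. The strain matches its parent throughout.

Cancelling assumes that molasses supplies enough vitamin. Six hours could instead reflect inherited coenzyme A, which is made from pantothenate and reused. Sluggishness in broth does not prove that pool was too small for molasses, and a longer fermentation might stall.

Before answering, I will raise both strains in defined medium on generous and on yield-limiting pantothenate, confirming viability. Then I will test molasses with and without the vitamin across a full production run's generations. If the depleted mutant falters and pantothenate rescues it, we keep ordering. Sustained unsupplemented growth would support cancelling.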